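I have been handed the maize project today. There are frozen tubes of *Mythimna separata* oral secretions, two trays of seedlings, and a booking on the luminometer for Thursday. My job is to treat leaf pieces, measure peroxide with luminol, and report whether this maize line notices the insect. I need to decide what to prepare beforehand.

A rushed run could have me calling responsive maize unresponsive. Crude *M. loreyi* secretions dim luminol even at 1:500 and can hide the rice burst completely. Mine might too, though that evidence covers only one insect on rice, so I will check a known peroxide spike with and without secretions.

Diluting would sacrifice elicitor, and boiling probably would not remove a small inhibitor. If the spike reads low, I will dialyze at a 3.5 kDa cut-off, recheck the spike, and try the retained material at 1:100, following it for five hours beside water controls.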